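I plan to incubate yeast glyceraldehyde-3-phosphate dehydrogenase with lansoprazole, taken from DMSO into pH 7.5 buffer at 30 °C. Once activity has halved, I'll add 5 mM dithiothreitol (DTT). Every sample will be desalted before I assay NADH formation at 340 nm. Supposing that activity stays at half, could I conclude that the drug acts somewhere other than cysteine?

Absorbance by free drug might ordinarily confuse this assay, but your desalting removes it. The difficulty lies in using a test for one kind of bond to exclude a whole site of attack. Outside the conditions where its mechanism was worked out, a compound may reach the same site through a linkage that the test misses.

DTT rescue detects disulfides, which these drugs form after exposure to acid. Yours gets no such exposure, so you could dismiss the very residue responsible.

Omeprazole-type drugs at neutral pH can block cysteines in a way that reduction doesn't undo. On Giardia triosephosphate isomerase, DTT stops the inactivation, yet neither activity nor thiols return, probably because sulfur has bonded to benzimidazole carbon 2. Your enzyme needs its own test.

Count thiols in untreated enzyme, and in treated enzyme before and after 15 minutes with DTT. Centrifuge, desalt, remeasure protein, and use Ellman's reagent in SDS. A persistent deficit would point towards cysteine after all. In that case, search the DTT-treated protein by tandem mass spectrometry for both benzimidazole-only and two-ring adducts.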